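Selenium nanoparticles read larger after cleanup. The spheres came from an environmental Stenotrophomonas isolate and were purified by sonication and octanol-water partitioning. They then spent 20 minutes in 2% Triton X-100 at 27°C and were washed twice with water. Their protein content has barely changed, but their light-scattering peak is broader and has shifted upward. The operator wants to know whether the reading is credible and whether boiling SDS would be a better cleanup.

Test for aggregation and cap loss separately before changing detergents. Retained protein does not establish stability, because Triton can aggregate particles more than boiling SDS while removing less of their lipid-rich cap. Switching is no guaranteed cure. For unexplained reasons, SDS may leave diameter essentially unchanged or raise it progressively as cap is lost, even with the same strain.

1. Prepare three independent batches. From each, keep an untreated portion, repeat the Triton treatment, and give three portions 10% SDS with 0, 10 and 30 minutes of boiling. Keep purification and washing identical, and take triplicate measurements.
2. Spin down and resuspend each portion. Test the supernatant apart so that released material is not counted as cap.
3. Record diameter, polydispersity and zeta potential in water. Distrust the diameter when polydispersity is high.
4. Search several electron microscopy fields, because single spheres and clusters can coexist.
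5. Determine carbohydrate on the particles themselves with phenol-sulfuric acid at 490 nm. Spike the sugar standards with chemically made selenium nanoparticles until their background matches each sample's.
6. Determine protein by spotting particles on filter paper, rinsing with methanol, staining with Coomassie and destaining. Read the eluted dye against albumin at 595 nm.
7. Determine lipid in a 2:1 chloroform:methanol extract by sulfo-phospho-vanillin at 540 nm, using oleic acid standards. Saturated fatty acids will go undetected.
8. Normalize each component to milligrams of dry particles and calculate its loss as 1 − treated/untreated.

If the Triton portions show more clusters than the controls, accept the aggregation as real, however little cap was lost. If an SDS portion keeps its size, consult the assays before calling it either intact or bare. Experience varies between laboratories, so adopt a cleanup only after this check on your own material.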